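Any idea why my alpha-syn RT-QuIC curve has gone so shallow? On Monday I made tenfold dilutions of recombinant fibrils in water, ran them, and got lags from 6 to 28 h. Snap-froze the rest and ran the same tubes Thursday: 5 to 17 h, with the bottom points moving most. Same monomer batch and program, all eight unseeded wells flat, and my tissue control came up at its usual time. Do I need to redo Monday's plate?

No, Monday's plate should stand, as it used fresh dilutions and your controls are steady. The stored tubes have probably changed, in one of two ways:

1. Most likely, it was the freezing. One snap-freeze and thaw can make recombinant fibrils diluted in water seed faster, especially the weakest dilutions, which flattens the curve. Fragmentation may create more growing ends, though that is unproven.
2. Less likely, the weakest tubes picked up seed during handling, which unseeded wells wouldn't reveal.

Run a fresh series beside Thursday's tubes, plus a portion of that series snap-frozen once and water blanks handled identically. If freezing reproduces the flattening, you have your answer. If only the old tubes are fast, suspect contamination and replace them and the water.

Don't quantify against Thursday's curve. Faster standards make unknowns read too low, and one time offset can't correct a changed slope. In future, keep concentrated single-use aliquots, sonicate consistently, and dilute on the day in low-binding tubes.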